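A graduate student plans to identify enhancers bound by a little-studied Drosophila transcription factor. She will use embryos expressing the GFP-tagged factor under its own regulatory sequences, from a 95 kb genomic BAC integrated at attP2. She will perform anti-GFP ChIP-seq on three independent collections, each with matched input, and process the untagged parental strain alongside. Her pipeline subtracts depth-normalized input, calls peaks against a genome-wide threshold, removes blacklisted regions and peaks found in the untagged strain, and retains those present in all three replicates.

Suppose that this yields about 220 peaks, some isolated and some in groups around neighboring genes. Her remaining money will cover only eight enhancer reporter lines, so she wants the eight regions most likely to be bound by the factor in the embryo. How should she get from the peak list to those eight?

The tempting move is to take the eight tallest peaks, so consider what could make a peak tall. Chance is an unlikely explanation after three independent collections. The blacklist removes familiar mapping artifacts, and the untagged strain should remove most antibody cross-reactions and sticky, highly transcribed regions.

However, the two strains differ by more than GFP. The tagged flies carry an extra 95 kb of fly DNA, probably including several of the factor's neighboring genes. Reads from that DNA map to the native locus, rather than to attP2. If the BAC is homozygous and the native copies remain, this interval is present in four copies while other autosomal regions have two.

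Matched input seems to cover this, but she subtracts it, and copy number multiplies the signal. Imagine a mildly sticky site giving 15 units in ChIP and 10 in input, leaving 5. Doubling the DNA gives 30 and 20, leaving 10. With a genome-wide threshold of 8, the site becomes a peak although its enrichment is still only 1.5-fold. It would recur in every replicate, yet stay below threshold in the untagged strain, and so pass all her filters.

Now the groups of peaks deserve another look. A group around the factor's own gene could be this artifact, while looking persuasively like autoregulation. It could also be real, since factors often bind their own loci. Groups elsewhere cannot be explained by BAC dosage and need no penalty. We can be confident that the bias exists, but cannot yet say how many peaks it affects. Even a handful among 220 could take several of her eight places.

She should therefore rerank the peaks by the ratio of ChIP to local matched input, which cancels copy number, using each peak's lowest ratio across the three replicates. As a precaution, she should mark the BAC's coordinates and keep peaks inside them only if their ratios clearly exceed those at the same positions in the untagged strain. The top eight distinct regions then become her reporters.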